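# Keep the GC oven at 150 °C until sulforaphane elutes

During GC-MS, oven heat converts sulforaphane to 3-butenyl isothiocyanate (3-BITC) inside the column. On a 60 m 5%-phenyl-type column, breakdown is extensive with elution near 230 °C and still visible at 170 °C. An ordinary ramp therefore costs you sulforaphane signal, even with a cool inlet and transfer line, and leaves a broad 3-BITC hump just before the peak. Holding the oven at 150 °C removes the hump, at the price of a longer run.

1. Keep the oven at 150 °C until sulforaphane has fully eluted. On a 60 m column, ramp from 70 °C at 10 °C/min and hold at 150 °C for 60 minutes. On a 30 m column, a workable program is 60 °C for 1 minute, then 10 °C/min to 150 °C and a 14-minute hold. Extend the hold if needed before baking out.

2. Set the inlet to 225 °C with a 20:1 split. Expect under 1% inlet breakdown, against about a fifth without splitting. If you need splitless injection for sensitivity, keep the oven hold and cool the inlet to 150 °C, though this may leave deposits on the column.

3. Leave the transfer line at 250–290 °C. This range is workable, though not shown to be better than a cooler one.

This behavior is known from standards on one instrument. It may not affect every system, since significant column breakdown isn't reported for another setup with elution at an estimated 200 °C. How much an ordinary ramp loses on a 30 m column, with other phases or flows, at trace levels or in real extracts isn't established. Active sites or contamination might contribute, so a fresh column might tolerate more heat, but the hold works either way.

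To skip the hold, first inject sulforaphane at your working concentration with an internal standard, such as 2,6-dimethylphenyl isothiocyanate, in triplicate under both oven programs. Keep all other settings fixed. Trace 3-BITC at m/z 113 and compare the ratios of sulforaphane to internal standard. If the hold removes a hump or raises the ratio, use it. If neither program gives a hump and the ratios agree within repeatability, keep your ramp. This shows whether the hold helps, but not whether column condition contributes.

An ordinary ramp remains appropriate for heat-stable isothiocyanates without a sulfoxide group, such as 2-phenylethyl isothiocyanate. It can also suffice for simply confirming that abundant sulforaphane is present. To quantify sulforaphane, use the 150 °C hold unless your faster program passes the check.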